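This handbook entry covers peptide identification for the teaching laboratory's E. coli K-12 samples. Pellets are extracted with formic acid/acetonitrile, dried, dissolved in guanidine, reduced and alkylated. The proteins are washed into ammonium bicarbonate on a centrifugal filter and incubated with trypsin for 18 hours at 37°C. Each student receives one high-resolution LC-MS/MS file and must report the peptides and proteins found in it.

The 18-hour incubation in guanidine-free buffer gives trypsin ample opportunity to finish, so conventional settings apply. Long, heavily miscleaved peptides become a concern when similar extracts are digested hot for a few minutes in guanidine. Those preparations call for a precursor mass plot and a comparison of missed-cleavage limits up to five or more, which this procedure does not need.

1. Choose trypsin and allow two missed cleavages. This covers the occasional resistant site in a thorough digest, whereas five would enlarge the search for little return.
2. Leave the mass, length and charge ranges at their defaults, because well-digested proteins yield peptides mostly under 3,000 Da.
3. Set the appropriate cysteine alkylation as fixed and methionine oxidation as variable, so that calculated masses reflect the preparation.
4. Search the K-12 proteome together with common contaminants and decoys. The contaminants account for trypsin and keratin, and the decoys provide an error estimate.
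5. Filter peptides and proteins at 1% false discovery rate, and record the settings so that classmates can compare their reports.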